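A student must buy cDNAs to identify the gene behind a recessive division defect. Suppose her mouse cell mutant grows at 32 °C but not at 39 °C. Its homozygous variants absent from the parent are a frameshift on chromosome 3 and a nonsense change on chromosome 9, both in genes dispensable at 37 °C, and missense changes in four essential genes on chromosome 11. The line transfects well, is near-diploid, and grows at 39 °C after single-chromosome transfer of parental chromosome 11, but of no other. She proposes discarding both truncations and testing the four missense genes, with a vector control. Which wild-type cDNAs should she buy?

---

Temperature sensitivity makes me think first of a missense change that destabilises an essential protein, but a complete loss of function can look identical. A gene that is dispensable at 37 °C may become necessary at 39 °C, so dispensability alone would not let me discard either truncation.

The chromosome transfers test that possibility, though. If the frameshift or nonsense change caused this recessive defect, parental chromosome 3 or 9 should have restored growth, and neither did. A transferred chromosome can lose a segment or be silenced, which could hide a real rescue. But I would then also need chromosome 11 to rescue for an unrelated reason, such as an extra copy of a suppressor. That takes two coincidences, whereas ordinary complementation explains both the positive and negative results. The near-diploid karyotype also makes a complicated dosage imbalance less likely.

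Could the defect require a truncation and a missense change together? Restoring either partner should then rescue, so I would again expect chromosome 3 or 9 to have worked. An undetected regulatory change on chromosome 11 remains possible, but four homozygous coding changes in essential genes are much better first candidates. Since the line transfects well, poor delivery is unlikely to conceal the right one, and the vector control will show how often revertants grow without help.

I am fairly confident that her plan is right. She should set aside both truncations and buy the wild-type cDNAs for the four chromosome 11 genes, testing each separately against the vector for growth at 39 °C.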